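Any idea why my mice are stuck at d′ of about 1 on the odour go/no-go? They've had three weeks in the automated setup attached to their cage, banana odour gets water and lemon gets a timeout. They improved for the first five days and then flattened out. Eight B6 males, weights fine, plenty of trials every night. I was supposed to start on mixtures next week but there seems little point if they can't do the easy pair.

Most likely they can smell the difference, but licking on lemon costs too little. With trials available all night, a short timeout hardly matters. Before changing anything, plot hits and false alarms separately for each mouse, by position within each bout of trials. That should help separate these causes:

1. If hits are above about 90% and false alarms are also high, the penalty is too weak. Lengthen the timeout to 10 to 15 seconds, restart it on further licks, and check that leaving and re-entering can't bypass it.

2. If they lick at everything early in a bout and ignore everything late, changing thirst is hiding good performance. Reduce drops to around 3 to 5 µl so they work longer, while checking daily intake and weight, and score the engaged part of each bout using a fixed rule.

3. If licking begins before the odour could have arrived, they aren't sampling. Require them to stay in the port, building up to about 500 ms after odour onset, and only count licks after that.

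4. If all eight worsen as the vials age, or errors depend on the previous odour, suspect depletion or carryover. Make fresh dilutions every day or two, around 1% in mineral oil for pure odorants, replace contaminated tubing, check flows and exhaust, and allow at least five seconds of clean air between trials.

5. If entry alone starts a trial and many banana trials go unanswered, casual visits may be lowering d′. Plot visit durations, and if there is a distinct peak of brief, lickless visits, exclude it with one duration cutoff for both odours. Report d′ both ways, since some quick exits are real rejections of lemon.

I would refresh the odours and check that both valves deliver today regardless, since stale vials could also explain stalling after five days. A jump in performance that night points to delivery. Otherwise, if false alarms are high, lengthen the timeout and give it three or four nights. If that fails, repeat lemon trials after each false alarm until the mouse withholds, leaving those repeats out of d′.

Hold off on mixtures until they keep d′ above 2 for two or three nights. Then run a short block with blank vials, where performance should fall to chance unless they are using valve clicks or airflow.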